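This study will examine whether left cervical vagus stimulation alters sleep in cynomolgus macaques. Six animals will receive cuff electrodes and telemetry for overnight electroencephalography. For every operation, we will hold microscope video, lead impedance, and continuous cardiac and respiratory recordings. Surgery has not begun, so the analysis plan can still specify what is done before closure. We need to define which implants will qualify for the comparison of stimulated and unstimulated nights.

Eligibility will depend chiefly on video showing the sympathetic trunk outside the entire cuff. In rhesus macaques it can adhere to or merge with the vagus, and impedance cannot reveal its inclusion. We will check for this in our species by following it under magnification over 3 cm. An unlocated trunk will count as suspected fusion. Surgeons will separate the nerves, opening shared epineurium where necessary and sparing fascicles.

Functional testing will use propofol, spontaneous respiration, and currents rising from 0.2 mA. Biphasic trains (30 Hz, 100 µs per phase) will run for 30 seconds to capture late slowing, with rests of 30 seconds or more before and after. We will calculate 100 × (rate − baseline) / baseline and provisionally require a repeated respiratory decrease exceeding 20%. Bradycardia is unnecessary, while tachycardia will prompt exploration, reseating, and retesting.

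These criteria rest on scant rhesus evidence and may not transfer, so we will plot each animal's responses against current. Qualifying implants will not be described as purely vagal.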